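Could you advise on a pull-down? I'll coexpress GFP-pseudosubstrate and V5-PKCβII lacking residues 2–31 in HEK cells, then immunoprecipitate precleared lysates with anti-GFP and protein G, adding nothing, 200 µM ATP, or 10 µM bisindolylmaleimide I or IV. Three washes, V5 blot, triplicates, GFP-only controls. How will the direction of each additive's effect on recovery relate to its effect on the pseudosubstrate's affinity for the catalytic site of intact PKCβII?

Residues 2–31 include PKCβII's own pseudosubstrate, roughly residues 19–31. Removing it is what makes this assay work, since the tethered sequence would otherwise outcompete your GFP fusion for the catalytic cleft.

Could the deletion make the additives' effects artefactual? To reverse their direction, it would have to change how occupying the nucleotide pocket affects the neighbouring peptide-binding groove. Both lie in the C-terminal kinase domain, hundreds of residues away in sequence, and both remain intact. Losing the tether opens the enzyme and changes the absolute amount of binding, but every condition shares that change, and it gives little reason to expect the local coupling to reverse.

The directions should therefore agree. An additive that strengthens pseudosubstrate binding in intact PKCβII should increase V5 recovery, and one that weakens it should decrease recovery. Compare V5 per captured GFP fusion, above the GFP-only background, with the no-additive sample, keeping each additive present through the washes. The fold changes will be a qualitative guide to affinity.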